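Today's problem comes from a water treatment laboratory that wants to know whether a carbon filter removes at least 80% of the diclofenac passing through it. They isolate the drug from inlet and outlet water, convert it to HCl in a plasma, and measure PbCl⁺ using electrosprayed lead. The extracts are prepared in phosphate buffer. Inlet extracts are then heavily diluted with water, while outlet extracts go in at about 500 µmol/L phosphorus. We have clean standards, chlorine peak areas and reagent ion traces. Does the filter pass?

Removal is one minus outlet over inlet, so any bias confined to the outlet goes straight into your verdict. You will see the reagent ions dip for those extracts, and you will want to scale the chlorine up accordingly. Do that, and a true removal of 83% could appear as 78%. You would fail a good filter.

Why? Phosphoric acid turns the original ions into PbH₂PO₄⁺, and HCl can probably still displace the phosphate. That step is inferred, but it fits lead's affinity for chloride, which you can anticipate from aqueous formation constants. Expect the chlorine signal to fall only about a third as far as the reagent ions do. An unselective metal such as barium gives you no such protection.

So hold diclofenac constant, add increasing phosphate, and calculate S, the response divided by that of the clean standard. Divide each extract's apparent concentration by the S for its phosphate level. Check blanks and spike recoveries, since the evidence comes from model compounds. Then apply your dilution factors and calculate removal.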